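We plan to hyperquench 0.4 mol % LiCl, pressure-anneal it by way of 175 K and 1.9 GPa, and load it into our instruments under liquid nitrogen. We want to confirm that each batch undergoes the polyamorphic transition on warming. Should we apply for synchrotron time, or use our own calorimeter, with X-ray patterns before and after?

Premature warming during transfer is the usual fear, but loading under liquid nitrogen covers that.

You would be naming a process from its end states and heat release, which is risky if another process gives the same signs. Hyperquenched LiCl from about 5.8 mol % upward can give them while merely relaxing, probably because it becomes mobile just where water transforms. That imitation needs a glass dominated by salt, however. Yours has less than a tenth of that concentration, well within the range where the dense and expanded states have separate glass transitions. Laboratories differ over saltier glasses, so check that separation if you ever make them.

For these batches, stay at home. Scan through the exotherm, confirm that the halo moves to lower angle, and report the polyamorphic transition as usual.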